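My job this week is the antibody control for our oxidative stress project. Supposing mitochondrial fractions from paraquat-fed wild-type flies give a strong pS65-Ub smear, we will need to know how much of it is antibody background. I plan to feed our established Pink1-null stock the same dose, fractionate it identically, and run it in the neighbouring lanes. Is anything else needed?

These control flies lack Pink1, the kinase that makes the mark, so I am not relying on a blank fraction to discover whether it accumulates. I would worry with untreated parkin nulls, where crude fractions miss a build-up that whole lysate shows clearly. Here the signal is induced by paraquat and shows up well in fractions, and a background control ought to go through the same handling as its sample. I'll fractionate both stocks together, blot equal protein at one exposure, and treat what remains in the Pink1-null lanes as background.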